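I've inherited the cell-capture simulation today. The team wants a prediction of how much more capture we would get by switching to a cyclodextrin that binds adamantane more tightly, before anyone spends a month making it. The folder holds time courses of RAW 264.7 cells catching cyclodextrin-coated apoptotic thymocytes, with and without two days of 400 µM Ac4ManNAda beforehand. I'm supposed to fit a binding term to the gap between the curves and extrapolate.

First I need capture of uncoated thymocytes by labeled macrophages, measured alongside coated ones in the same batch. Without it, my binding term absorbs a change in the cells themselves. This labeling increases CD11b and pushes F-actin and CD86 about as high as lipopolysaccharide does, with no host present. A tighter host wouldn't scale that part, so extrapolating the whole gap could oversell the synthesis.

I'll fit binding only to coated minus uncoated capture within the labeled batch. Coated targets preblocked with amantadine should lose much of that advantage, though perhaps not all, since the blocker comes off. Labeled minus unlabeled capture of uncoated targets becomes a separate activation term, which I'll hold fixed as affinity changes.

To check that term, I'll request cyclodextrin-free runs with amantadine and adamantanecarboxylic acid titrated to 800 µM, 2 mM ManNAc and 400 µM Ac4ManNAc, reading capture and markers against vehicle. Responses confined to the adamantanes would point to the cage. We need an endotoxin test too. A negative Griess assay won't reassure me, because this activation doesn't induce nitric oxide. The mechanism is unknown, so I'll limit my forecast to this line.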